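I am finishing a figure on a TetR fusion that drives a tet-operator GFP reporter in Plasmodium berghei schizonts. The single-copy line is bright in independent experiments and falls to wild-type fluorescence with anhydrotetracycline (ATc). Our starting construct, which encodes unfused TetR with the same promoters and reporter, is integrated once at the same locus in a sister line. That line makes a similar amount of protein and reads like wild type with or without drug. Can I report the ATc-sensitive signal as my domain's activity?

A quick subtraction would overstate the domain's activity if TetR itself drove the reporter, as it can in P. berghei, because ATc releases both together. Your sister line rules that out here. It is matched, expresses unfused TetR and gives no signal above wild type.

Go ahead as you intended. Subtract the treated mean from the untreated mean in each experiment, and report the average difference with its confidence interval as the domain's activity. Show the sister line in the figure so readers can see that there is no baseline to remove.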